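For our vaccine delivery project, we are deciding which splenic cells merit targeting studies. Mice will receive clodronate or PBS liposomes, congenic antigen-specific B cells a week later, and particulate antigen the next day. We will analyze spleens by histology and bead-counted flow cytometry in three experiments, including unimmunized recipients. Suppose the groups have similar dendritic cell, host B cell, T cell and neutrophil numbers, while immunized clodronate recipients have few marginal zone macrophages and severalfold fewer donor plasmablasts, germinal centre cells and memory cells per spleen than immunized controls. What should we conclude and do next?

It is tempting to credit marginal zone macrophages, but what else is still missing when antigen arrives on day eight? Clodronate also kills dendritic cells, red pulp macrophages and CD169-positive metallophils. Dendritic cells return in about a week, which fits our counts. Red pulp macrophages need perhaps one to two weeks, metallophils two or more, and marginal zone macrophages a month or longer. Our interval therefore separates macrophages from dendritic cells fairly well, but very likely leaves both marginal populations absent and the red pulp only partly restored.

Could leftover drug be poisoning the donor cells? That seems unlikely, since liposomes leave the blood within hours and released clodronate clears quickly, long before transfer. Nor should spleen size mislead us, because beads give absolute counts, and a severalfold loss across three experiments far exceeds counting error. With plasmablasts, germinal centre cells and memory cells all down, we are probably seeing an early shared defect rather than diversion between fates.

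That defect could precede immunization, though. Transferred B cells enter through the marginal zone, and threefold poorer seeding could yield threefold fewer of everything. Host B cells live for weeks to months and were already in place, so their numbers offer little reassurance. Our unimmunized recipients can settle this without extra mice.

Provided donor numbers and follicular position match between those unimmunized groups, we should conclude that a clodronate-sensitive, slowly recovering population supports the response, without yet naming it. The main risk is building a delivery programme around marginal zone macrophages when their neighbours do the work. Next we should give intact mice equal antigen doses on particles directed to SIGN-R1 or CD169, alongside isotype-coated particles. Because these markers overlap somewhat, we will use our histology to see where each lands, and pursue the population whose targeting improves the donor response.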